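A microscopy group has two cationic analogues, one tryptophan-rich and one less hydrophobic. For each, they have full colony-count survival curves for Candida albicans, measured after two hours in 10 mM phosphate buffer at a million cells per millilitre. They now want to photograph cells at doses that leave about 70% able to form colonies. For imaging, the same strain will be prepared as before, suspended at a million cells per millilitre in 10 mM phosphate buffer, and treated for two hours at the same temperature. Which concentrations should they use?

The dose can be derived from what a survival curve records. Each point is a treated colony count divided by an untreated count. That fraction depends on the peptide, its concentration c, the solution m, the cell density n and the exposure time t. For one peptide, write it as S(c, m, n, t).

The existing assay fixed the last three at m₀, n₀ and t₀, giving a curve f(c) = S(c, m₀, n₀, t₀). The new experiment requires S(c, m₁, n₁, t₁) = 0.7. The old curve answers this only if the change in conditions leaves survival unchanged.

That can fail badly when buffer data are used to plan dilute cultures in growth medium. Salt raises the required dose by an amount peculiar to each peptide, while fewer cells, longer exposure and a milder endpoint can lower it. A tolerant analogue may then inhibit growth at its buffer killing concentration, while its relative needs tens of times its own. Each would need a fresh curve in the medium.

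Here, however, imaging uses the same buffer, density and time, and the target is still colony survival. Thus m₁ = m₀, n₁ = n₀ and t₁ = t₀, and the requirement reduces to f(c) = 0.7. Salt tolerance never enters, and ordinary interpolation is correct.

1. Express each peptide's counts as fractions of the untreated control.
2. Find the neighbouring concentrations a and b whose survival fractions, Sa and Sb, lie above and below 0.7.
3. Calculate w = (Sa − 0.7)/(Sa − Sb).
4. Interpolate on a logarithmic concentration scale, giving c = a × (b/a)^w.
5. Use that concentration without any multiplier, and repeat the calculation for the other peptide.
6. Plate an aliquot of each imaging sample beside an untreated control to confirm survival, since steep curves make interpolation approximate.

The group can proceed with the curves it already has.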